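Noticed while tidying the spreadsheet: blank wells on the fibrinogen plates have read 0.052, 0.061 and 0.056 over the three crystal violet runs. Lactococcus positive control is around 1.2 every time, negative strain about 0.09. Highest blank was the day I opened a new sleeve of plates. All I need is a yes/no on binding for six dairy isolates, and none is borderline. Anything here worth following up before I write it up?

No, there's nothing to follow up. Your blanks span 0.009 absorbance units, which is ordinary variation for crystal violet and less than 1% of the gap between your controls. One of the three had to be highest, and even if the new sleeve was responsible, the shift couldn't change any of your calls.

Subtract each run's own blank, state the cutoff you used for binding, and report the six isolates alongside the positive and negative controls. Go ahead and write it up.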